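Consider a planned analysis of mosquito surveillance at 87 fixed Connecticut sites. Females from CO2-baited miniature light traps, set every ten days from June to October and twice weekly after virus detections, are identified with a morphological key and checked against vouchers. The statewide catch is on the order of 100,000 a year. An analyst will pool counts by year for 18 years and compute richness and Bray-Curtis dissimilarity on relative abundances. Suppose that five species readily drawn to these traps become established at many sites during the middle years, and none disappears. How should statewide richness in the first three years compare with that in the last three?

The first consideration is whether the catch is deep enough for observed richness to track real change. Trapping 87 sites about 15 times a season gives roughly 1,300 trap nights before any extra visits. With 100,000 females a year, a species making up one in 10,000 of the catch yields about ten specimens annually and is seldom missed. One making up one in 100,000 is missed in roughly a third of years, or more often if it is clustered. Undersampling therefore affects only the extreme tail of the list.

The five newcomers should lie well above that limit. As a rough illustration, a species present at 20 sites and yielding only five females per site each season contributes 100 specimens a year. It would have to be tens of times scarcer to be missed regularly, which is implausible for a widely established species readily drawn to these traps. Rare residents will flicker in and out, perhaps shifting annual totals by two or three species, but they do so in both periods, and averaging three years reduces that noise.

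Extra trapping after virus detections could favour some years. However, it revisits the same sites with the same traps, where the species accumulation curve is already nearly flat. Even a doubling of the catch would probably add only one or two rarities, and rarefying to a common count or using only scheduled collections would check this. Voucher comparison also makes it unlikely that established newcomers would remain hidden under resident names.

Statewide richness should therefore be higher in the last three years than in the first three, by about five species, give or take a couple of sporadically caught ones. Bray-Curtis dissimilarity may register little of that gain if the newcomers remain a small share of the catch.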